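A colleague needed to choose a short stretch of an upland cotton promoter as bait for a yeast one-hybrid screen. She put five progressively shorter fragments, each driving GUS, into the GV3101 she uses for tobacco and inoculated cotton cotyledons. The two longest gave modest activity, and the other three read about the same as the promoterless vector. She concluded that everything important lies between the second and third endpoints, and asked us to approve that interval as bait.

The bait choice is premature, because GV3101 can leave working fragments at background in cotton cotyledons. Expect LBA4404 to give roughly ten times its signal, and four times that of EHA105. The evidence for those ratios is thin, so check by repeating the whole series in LBA4404, subtracting a promoterless control in that strain. Then choose the interval where net activity falls. LBA4404 also provokes more wound-responsive transcription, as does Silwet L-77. If the interval contains W-boxes or other defense motifs, confirm the drop using EHA105 with 0.01% Tween 20 before screening.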